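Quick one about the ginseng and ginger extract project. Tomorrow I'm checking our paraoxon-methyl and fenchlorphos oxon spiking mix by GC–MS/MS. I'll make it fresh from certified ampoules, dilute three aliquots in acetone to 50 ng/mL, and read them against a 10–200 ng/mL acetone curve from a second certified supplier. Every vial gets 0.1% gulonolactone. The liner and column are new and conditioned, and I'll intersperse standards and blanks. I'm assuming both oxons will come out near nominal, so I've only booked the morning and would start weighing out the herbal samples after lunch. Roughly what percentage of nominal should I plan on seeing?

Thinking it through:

What could move these oxons away from nominal? Both are polar organophosphates that can be lost at active sites in the inlet. Plant extracts mask those sites, so oxons in matrix often read high against solvent standards. Does that apply tomorrow? No. There is no ginseng or ginger in any vial. An acetone solution is being read against an acetone curve.

Could the gulonolactone protect them only partly? It could. But every vial gets the same amount, so any remaining loss should be similar on both sides and largely cancel. The 50 ng/mL level also sits well inside the curve, away from the bottom where adsorption matters most.

Might the response drift? A new liner can take a few injections to settle, even after conditioning. The interspersed standards will track that, and the blanks will show carryover. I don't see much room for a hidden bias there.

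What about breakdown in the vial? Oxons hydrolyze, especially in alkaline water. These are fresh dilutions in acetone, run the same morning, with no base or plant enzymes present. I expect little loss. Acetone evaporates easily, but normal handling in capped vials keeps that error small.

Could the two suppliers disagree? Slightly, yes. Certified values usually carry an uncertainty of a few percent at most. Dilution and injection add a few more. Is a morning long enough? A curve, three aliquots and some blanks should fit with a typical run time, since the instrument is already prepared.

I would plan on about 100% of nominal for both oxons, with means roughly between 90% and 110%. I'm fairly sure of that for this solvent check. Keep the morning booking and start weighing the herbs after lunch.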